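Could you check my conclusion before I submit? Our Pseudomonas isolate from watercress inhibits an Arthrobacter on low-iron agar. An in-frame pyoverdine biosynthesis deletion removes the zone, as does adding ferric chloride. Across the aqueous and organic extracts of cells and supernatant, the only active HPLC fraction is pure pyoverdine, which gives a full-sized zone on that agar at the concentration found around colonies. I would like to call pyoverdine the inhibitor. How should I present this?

Go ahead and name pyoverdine as the inhibitor of this Arthrobacter under your assay conditions.

There would be reason to hesitate if the deletion and the ferric chloride plates were all you had. Disabling pyoverdine synthesis can also remove a separate antimicrobial that depends on the pathway, and iron represses that same pathway, so both results can point to the wrong molecule. Your activity, however, purifies with pyoverdine alone, and the amount present around colonies accounts for the whole zone. Nothing is left for a second compound to explain, so you do not need to search further.

Lead the results with the chromatogram and the activity of each fraction. Next, show the zone from pure pyoverdine beside the zone from the living isolate, stating the dose and how you measured the level in agar. Present the deletion and iron plates as supporting evidence.

If you also want to claim that it works by withholding iron, check that iron-loaded pyoverdine loses activity. The identification itself is ready to submit.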